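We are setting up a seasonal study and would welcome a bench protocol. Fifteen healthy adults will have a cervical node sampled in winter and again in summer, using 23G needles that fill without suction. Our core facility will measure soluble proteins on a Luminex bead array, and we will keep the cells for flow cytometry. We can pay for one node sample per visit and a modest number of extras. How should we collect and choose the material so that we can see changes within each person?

Build the study around the first flush of the second pass. The first pass is appealing because the node is untouched, but it tends to recover less protein and give more variable profiles, which you could mistake for seasonal change. Whatever instrument reads them, the needle's few microliters end up diluted about a hundredfold, so low recovery can cost you more than a little blood.

1. At each visit, pass into the same node twice, with a fresh 23G needle each time.
2. Flush each needle four times with 1 mL of ice-cold PBS, giving every flush its own tube.
3. Centrifuge at 400 g for five minutes. Store the supernatants separately at −80°C and pool only the cells. Later flushes carry less protein and would dilute your sample.
4. Submit the second pass's first flush in both seasons. Log its redness, but never exclude it on appearance alone.
5. Fill an identical needle with the participant's finger-prick blood, flush with 1 mL of PBS, and process it identically. A subset of participants will do if money is short. Serum diluted 1:100 offers a further comparison.
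6. Fix one detection rule, then count proteins detected in each aspirate but not its matched control. This shows how much of the profile blood is unlikely to explain.
7. Examine the cells. Few monocytes, MAIT cells, and Vδ2 T cells, alongside enriched follicular helper T cells, argue against substantial blood contamination.

The evidence is slight and the size of the advantage uncertain. Spend some extras early on comparing both first flushes for the count in step 6, overall abundance, and correlation between donors. Repeat that check if you introduce suction, another gauge, another site, or diseased nodes. The value of a third pass is unknown.

Finally, report proteins missing from diluted blood as apparently enriched in the aspirate. They need not be secreted there, since lymph and damaged cells also contribute. Linking them to a drained organ would require a comparison node elsewhere.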